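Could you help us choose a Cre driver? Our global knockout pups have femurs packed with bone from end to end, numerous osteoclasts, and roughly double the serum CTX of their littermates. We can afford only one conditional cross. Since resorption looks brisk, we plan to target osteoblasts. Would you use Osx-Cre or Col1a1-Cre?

Serum CTX pools the output of every osteoclast, so an overgrown skeleton crowded with barely functional cells can still read high. Dividing by TRAcP 5b may mislead, because your deletion could impair its release as well.

Before choosing a driver, culture knockout and littermate spleen cells, since marrow is unavailable, with M-CSF and RANKL on bone slices. Calculate resorbed area per osteoclast for each mouse. If the knockout/control confidence interval lies below a margin fixed beforehand, target osteoclasts. Choose osteoblasts only if resorption holds up and calcein labeling shows increased formation.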